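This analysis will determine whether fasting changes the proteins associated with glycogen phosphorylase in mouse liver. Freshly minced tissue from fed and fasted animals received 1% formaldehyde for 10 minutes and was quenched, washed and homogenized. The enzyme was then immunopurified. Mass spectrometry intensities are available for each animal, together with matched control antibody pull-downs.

Fixation occurred while the enzyme was still inside tissue. Aggregation by 1% formaldehyde is a concern when purified proteins are treated in solution, and the lower doses needed there do not apply to tissue fixation. We will therefore retain the samples and analyze them conventionally. We will select proteins enriched over the antibody controls, normalize their intensities to recovered phosphorylase, and compare log values between feeding groups, treating each animal as one replicate. We will report fold changes with confidence intervals and control the false discovery rate at 5%.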